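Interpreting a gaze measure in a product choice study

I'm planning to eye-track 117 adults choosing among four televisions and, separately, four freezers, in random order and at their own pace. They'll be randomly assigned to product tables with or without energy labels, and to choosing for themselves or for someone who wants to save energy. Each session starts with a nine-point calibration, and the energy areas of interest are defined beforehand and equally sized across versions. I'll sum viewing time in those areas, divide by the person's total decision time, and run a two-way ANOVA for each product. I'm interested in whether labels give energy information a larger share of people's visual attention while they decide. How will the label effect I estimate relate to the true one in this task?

I'm picturing myself as a participant. I follow the calibration dots, read whom I'm choosing for, scan four products, return to the attributes I care about, and stop when I've decided. My gaze is recorded during the very activity of interest, with no wait in which that state could fade.

My first hesitation is the denominator. If I view energy information for 4 seconds out of 40 without labels, and 4 out of 20 with them, my score doubles with no extra viewing. That would mislead if the question concerned absolute viewing time. But it concerns share, and energy information really has taken twice the share of my decision. Distortion would require the labels to change the fraction of time lost to blinks, tracking failure or looking away. Even a five-point difference in that fraction would move a 20% share by only about one point, and I see little reason to expect that much with such similar displays.

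Next I wonder whether I shift in my seat and drift out of calibration. Over two short choices the error should be small relative to reasonably sized areas. Since those are predefined and equal across versions, it should at most weaken the contrast slightly.

By the second product, I know the layout and may go straight to the energy information. Random order spreads that familiarity across conditions, so each product's estimate simply averages over first and second choices.

I therefore expect the estimated label effect to match the true effect on share of visual attention in this task, in direction and approximately in size, apart from sampling error. The label main effect averages over the two choice instructions, and the interaction shows whether it differs between them. I'd run it as planned and report it in percentage points of decision time.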